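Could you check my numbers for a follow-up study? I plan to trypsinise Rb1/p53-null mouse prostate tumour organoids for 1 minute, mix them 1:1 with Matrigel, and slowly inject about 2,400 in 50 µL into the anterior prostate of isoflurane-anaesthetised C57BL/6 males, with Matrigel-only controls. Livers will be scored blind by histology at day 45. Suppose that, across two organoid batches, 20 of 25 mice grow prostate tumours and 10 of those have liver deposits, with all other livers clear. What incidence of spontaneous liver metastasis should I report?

Liver histology responds to tumour cells that have arrived and grown by day 45. It does not record when or how they travelled, so the question is whether anything besides spread from an established prostate tumour could produce these deposits.

One candidate is cells forced into damaged vessels during injection. To change the answer, this would have to explain several of the ten positive livers. However, prostatic veins drain mainly to the vena cava, so escaped cells would have to pass through the lungs before reaching the liver. Brief trypsinisation leaves mostly clusters, which tend to lodge in the first capillary bed, and slow delivery in Matrigel that sets at body temperature limits escape. Occasional direct seeding is possible, but it is unlikely to affect half the tumour-bearing mice.

Leakage into the abdomen could also give liver deposits. These would typically sit on the capsule, accompanied by other peritoneal implants, and the planned histology can distinguish them from metastases within the parenchyma.

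If spontaneous spread were absent and injection explained everything, deposits should also be able to appear where the prostate graft failed, probably alongside prominent lung or peritoneal disease. Instead, all five mice without a primary have clear livers. Five is a small number, and failed grafts may have received fewer viable cells, but the pattern supports spread from the primary. Matrigel-only controls exclude lesions caused by the vehicle or surgery, although they cannot test for cell leakage.

The incidence to report is 50% of tumour-bearing mice (10 of 20, with a 95% confidence interval of roughly 30 to 70%), described as histologically detected spontaneous liver metastasis at day 45. It should be accompanied by the tumour take rate of 80% (20 of 25) and the incidence among all injected mice of 40% (10 of 25).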